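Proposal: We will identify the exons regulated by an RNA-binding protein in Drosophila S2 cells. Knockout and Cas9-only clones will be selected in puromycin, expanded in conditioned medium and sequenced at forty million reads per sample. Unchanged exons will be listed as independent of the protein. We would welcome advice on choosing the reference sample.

Review: Every candidate reference here is a survivor of selection. When preparation alone moves a baseline in the treatment's direction, little change remains to be detected. In narcoleptic mice, brainstem cannulation and vehicle infusion can almost eliminate attacks of immobility before any drug gets a chance to suppress them. If your reference has already lost much of the protein, real targets could land on your independent list.

Selected Cas9 controls can express far below the parental level despite a visible band and preserved function. The evidence is from one mammalian line, so in fly cells this is only a suspicion. Please quantify several clones on one blot against a parental dilution series, with a loading marker. Use those closest to parental expression, and sequence unselected S2 cells alongside them.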